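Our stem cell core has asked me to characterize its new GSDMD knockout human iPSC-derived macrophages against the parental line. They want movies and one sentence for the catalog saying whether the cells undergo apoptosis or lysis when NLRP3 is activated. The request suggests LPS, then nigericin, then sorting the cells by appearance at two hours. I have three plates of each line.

Rushing this could put "dies by lysis" in the catalog for a line that actually turns to apoptosis. Mouse macrophages lacking GSDMD can look bloated under nigericin even with caspase-3 and caspase-8 strongly cleaved. The ionophore's osmotic effect is the likely cause, though that is unproven. Since the core wants appearance scored, 5 mM ATP is my first choice.

Results vary from lab to lab, and my cells are human. I'll spend one plate of each line comparing the triggers against cleavage blots and checking that the mouse doses work. If they do, this is my run.

1. I'll give both lines 100 ng/mL LPS for three hours, with the parental cells as my lytic reference. Some ATP wells get an NLRP3 inhibitor, since ATP causes blebbing by itself and temporary blebs aren't death.
2. Two hours ahead of stimulation, I'll add a caspase-3/7 (DEVD) substrate and 0.1 µg/mL propidium iodide (PI).
3. I'll capture a baseline, add ATP, and film straight away at intervals of a few minutes, keeping some wells going past two hours to catch secondary necrosis.
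4. A DEVD-positive cell could still be pyroptotic, so I'll subtract DEVD onset from PI onset for every cell. With no established threshold, the parental scatter must tell me what is effectively zero.
5. I'll call cells apoptotic if they shrink and break up with DEVD clearly first, whatever happens afterward. Those that swell as both signals appear are primary lytic, and contradictory ones get an ambiguous column.
6. I'll cross-check with whole-well curves, normalized to detergent-permeabilized wells of the same line and density. A DEVD lead of around an hour is the expectation for mouse knockouts, but mine may differ.

Slow substrate entry could hide a real lead. If the lags are marginal, I'll look for annexin V on PI-negative cells before writing that catalog sentence.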